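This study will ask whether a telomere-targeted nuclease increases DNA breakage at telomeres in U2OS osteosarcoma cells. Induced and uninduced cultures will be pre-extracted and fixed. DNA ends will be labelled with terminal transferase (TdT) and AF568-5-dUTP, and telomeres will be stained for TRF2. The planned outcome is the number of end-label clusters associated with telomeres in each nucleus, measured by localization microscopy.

Calling every telomeric cluster a break would risk scoring background as damage, particularly since intact chromosomes also have 3′ ends. Optimizing for cluster number could compound that error. Higher dNTP levels and shorter reactions are reported to reduce counts in fixed human cells, but the identity of the lost signals is unsettled.

Labelling will therefore be selected in a pilot. The provisional reaction will contain 50 µM dye-dUTP and 10 µM total dNTPs and run for 12 hours at 37 °C under high humidity. One variant will last an hour, and another will contain 100 µM dNTPs. Each will be applied to induced and uninduced cells, with TdT omitted from a control at both durations. Clustering thresholds will be identical throughout.

The selection statistic will be induced minus uninduced clusters per nucleus. Only reactions with low no-TdT counts will qualify, and the largest difference will win, with ties going to the faster protocol. Using that reaction on fresh cultures, we will report the excess of telomeric clusters over uninduced cells.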